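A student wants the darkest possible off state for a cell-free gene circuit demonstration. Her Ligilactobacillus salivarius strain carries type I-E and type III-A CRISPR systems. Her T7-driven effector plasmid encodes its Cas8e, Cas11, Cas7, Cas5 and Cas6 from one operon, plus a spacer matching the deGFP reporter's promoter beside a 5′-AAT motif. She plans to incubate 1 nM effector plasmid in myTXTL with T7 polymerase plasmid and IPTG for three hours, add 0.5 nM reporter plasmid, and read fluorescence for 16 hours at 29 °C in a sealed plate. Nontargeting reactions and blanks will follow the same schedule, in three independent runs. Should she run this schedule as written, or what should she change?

Silencing by type I-E Cascade, as in the E. coli system, requires a complete complex, a processed guide, a recognised PAM and a target where binding obstructs transcription. The plasmid supplies all five Cascade proteins, and the spacer is directed at the promoter. Cas3 is unnecessary because occupancy alone blocks RNA polymerase.

The change of organism raises two questions. A strain with a type III-A system may have a second Cas6 that recognises a different repeat, but a Cas6 encoded with the Cascade subunits is most reasonably the matching I-E enzyme. No type III effector is supplied, so its RNA cleavage and signalling cannot intervene. PAM preferences also vary between species, but 5′-AAT fits the A-rich motifs typical of this subtype. Although 29 °C is below the organism's preferred growth temperature, it suits the extract and gives no particular reason to expect failed binding.

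Timing then determines how dark the off state can be. T7 polymerase must be made first, followed by Cascade expression, guide processing and assembly. Because deGFP is stable, anything produced during that delay would remain visible throughout the run. Withholding the reporter for three hours addresses this leak, and 1 nM effector plasmid should by then yield complex in excess of the 0.5 nM target.

The cost is that the reporter enters a partly spent reaction. However, myTXTL normally remains productive well beyond three hours, and some loss of brightness is acceptable when darkness is the goal. Nontargeting reactions share the same ageing and expression burden, so exhaustion cannot be mistaken for repression. Matched blanks define the fluorescence floor, sealing limits evaporation, and three independent runs establish repeatability.

She should run the schedule as written. The three-hour head start already addresses the main avoidable source of background, and strong repression is likely, although the off state may not be completely indistinguishable from the blank.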